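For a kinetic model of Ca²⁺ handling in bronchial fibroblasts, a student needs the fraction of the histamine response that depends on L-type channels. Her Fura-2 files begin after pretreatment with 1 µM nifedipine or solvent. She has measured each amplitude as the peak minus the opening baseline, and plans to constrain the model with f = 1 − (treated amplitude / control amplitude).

The treated files contain no frames from before the drug arrived. To see why that matters, let R₀ be the true resting ratio and A the control amplitude. Nifedipine can itself lift fibroblast Ca²⁺, shifting the opening baseline to R₀ + d.

Suppose nothing is blocked and the signals do not add. The peak remains R₀ + A, so the treated amplitude is A − d, and f = d/A. The model acquires a channel that contributed nothing.

Thus f is meaningful only if d is negligible. Because even a passing rise can drain stores, this must hold throughout exposure, and subtraction afterwards cannot repair it. The effect is poorly characterised, so d must be measured.

The procedure follows from these conditions. First establish entry with 50 mM KCl substituted for NaCl. If histamine-responsive cells show none, omit the L-type term. Otherwise, record two untreated minutes and the full five-to-ten-minute wash-in, computing d(t) = R(t) − R₀ per cell. Use f only if d(t) matches solvent within noise and nifedipine also reduces KCl-evoked entry. If d rises, repeat with an unrelated blocker.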